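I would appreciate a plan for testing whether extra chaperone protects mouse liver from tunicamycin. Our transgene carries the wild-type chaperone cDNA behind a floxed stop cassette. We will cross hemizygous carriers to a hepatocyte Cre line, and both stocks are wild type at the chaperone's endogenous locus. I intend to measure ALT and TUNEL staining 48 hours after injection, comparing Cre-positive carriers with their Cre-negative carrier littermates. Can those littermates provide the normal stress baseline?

A hasty verdict would reject your Cre-negative carriers as possible partial mutants and send you off to breed replacements you don't need. That concern arises when mice are homozygous for a mutation and rely on a transgene for their wild-type protein. Rescued eIF2α S51A homozygotes, for example, appear healthy but die after a tunicamycin dose that most heterozygous carriers survive.

Your controls have two endogenous wild-type alleles. Their normal chaperone supply does not depend on the transgene, so there is no rescue that could fall short.

Randomize mice of each genotype to tunicamycin or vehicle, balancing sex and litter. Monitor weight and clinical signs with your usual humane endpoints. At 48 hours, measure ALT and score TUNEL staining blind. Confirm by immunoblot that Cre-positive livers contain extra chaperone, since mRNA alone cannot establish that. Then test whether the effect of tunicamycin differs between genotypes, taking the mouse as the unit of analysis.

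Go ahead with the Cre-negative carrier littermates as your normal stress baseline.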